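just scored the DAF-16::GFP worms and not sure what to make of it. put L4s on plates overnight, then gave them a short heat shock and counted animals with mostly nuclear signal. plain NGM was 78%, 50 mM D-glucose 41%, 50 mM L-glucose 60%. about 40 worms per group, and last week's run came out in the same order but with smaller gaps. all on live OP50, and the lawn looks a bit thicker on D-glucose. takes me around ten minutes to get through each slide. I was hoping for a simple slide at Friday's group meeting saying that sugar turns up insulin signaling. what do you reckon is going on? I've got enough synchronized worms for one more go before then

My best bet is a real glucose effect on top of an osmotic or scoring effect. L-glucose gives half the drop, and 41% versus 60% isn't convincing with 40 worms each, though the repeated order is encouraging. That half needn't be osmotic: L-glucose isn't metabolized but shares glucose's chemical reactivity, so you need sorbitol to tell. The thicker lawn means D-glucose could also be acting through the bacteria.

Fix timing first, since DAF-16 can shift during ten minutes on a slide. Stagger identical heat shocks, photograph within two minutes of mounting, and score blind. Run plain, D-glucose, L-glucose and 50 mM sorbitol on equal amounts of killed OP50, ideally three plates of 30 each, plus unshocked controls.

If D-glucose stays below both sugar controls, that supports a direct effect. If both glucoses fall below sorbitol, that favors glucose acting without being metabolized. If all three drop equally, suspect osmolarity.

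For Friday, say "Glucose reduces heat-induced nuclear DAF-16." Claiming insulin signaling needs a daf-2 test.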